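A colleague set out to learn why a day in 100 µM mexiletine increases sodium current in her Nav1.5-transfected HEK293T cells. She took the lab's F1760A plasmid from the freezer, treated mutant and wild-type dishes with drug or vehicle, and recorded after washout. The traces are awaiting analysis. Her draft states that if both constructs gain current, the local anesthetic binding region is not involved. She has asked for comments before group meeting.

The proposed conclusion would not follow. F1760A is expected to gain current under these conditions. Although F1760 is the chief residue for acute block, the slow increase depends on nearby Y1767, which may contact mexiletine in a conformation adopted during trafficking. She has tested one residue and cannot speak for the region.

The essential revision is to add Y1767A. She should run it alongside both existing constructs, sharing each transfection between drug and vehicle and keeping her 24-hour exposure and washout. External sodium should be about 15 mM, and full availability should be confirmed for each construct near −140 mV.

Her current traces can supply the variance for planning cell numbers. She should report drug-to-vehicle ratios of peak current density and test the construct-by-treatment interaction, nesting cells within transfections. A nonsignificant increase in one mutant is insufficient by itself.

If only Y1767A loses the response, she can say that the data support involvement of the region. This remains indirect evidence, so she should check surface expression and gating for other explanations.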